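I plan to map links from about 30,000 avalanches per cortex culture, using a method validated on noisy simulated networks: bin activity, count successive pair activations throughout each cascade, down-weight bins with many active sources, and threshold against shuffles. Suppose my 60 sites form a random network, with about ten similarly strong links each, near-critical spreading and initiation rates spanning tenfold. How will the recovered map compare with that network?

The first question is whether sites that rarely initiate avalanches supply enough observations. With a tenfold spread, the quietest sites would start roughly 100 of the 30,000 avalanches, against an average of 500. Near criticality, each of ten links transmits with probability around 0.1, so initiations alone would give only about ten transmissions per link.

However, counting continues throughout each cascade, and a rare initiator is still recruited through its roughly ten inputs. Assuming five to ten activations per avalanche, a typical site fires roughly 2,500 to 5,000 times, giving hundreds of transmissions per link. Undersampling would matter only for a site that also had almost no inputs, which is unusual in this random network.

Simultaneously active sources could also lend credit to unconnected pairs. Near-critical cascades contain many sparse bins, though, and down-weighting limits the crowded ones. Shuffles preserving site totals and bin sizes account for most of the remaining background.

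The recovered map should therefore closely match the supposed network, including most of its roughly 600 links, their directions and its random topology. A few false or missed links will remain, but uneven initiation should cause little distortion.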